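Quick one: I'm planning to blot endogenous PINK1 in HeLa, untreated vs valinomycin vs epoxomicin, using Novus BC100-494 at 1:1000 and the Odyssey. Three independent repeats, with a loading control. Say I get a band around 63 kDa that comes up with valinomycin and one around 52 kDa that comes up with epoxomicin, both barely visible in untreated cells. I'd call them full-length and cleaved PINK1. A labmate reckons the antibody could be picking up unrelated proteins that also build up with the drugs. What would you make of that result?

The labmate's concern is reasonable in principle. Endogenous PINK1 is scarce, polyclonal antibodies often detect extra bands, and both drugs change the abundance of many proteins. Epoxomicin in particular stabilizes many short-lived proteins, so an induced band in that lane alone would be modest evidence. Repeats and a loading control would not expose a reproducible cross-reaction.

The two treatments together, however, test a much more specific prediction. In healthy mitochondria, full-length PINK1 of about 63 kDa is imported and cut by PARL to about 52 kDa. That fragment returns to the cytosol and is rapidly destroyed by the proteasome, leaving little of either form. Valinomycin collapses the membrane potential, preventing import and cleavage, so the full-length protein accumulates. Epoxomicin leaves cleavage intact but blocks disposal, so the fragment accumulates. HeLa cells lack appreciable Parkin, but none of these steps requires it.

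For cross-reactivity to explain the result, an antibody raised against PINK1 would have to recognize unrelated proteins at both expected sizes, each nearly absent at baseline and each induced by the appropriate drug. Another imported mitochondrial protein could accumulate as a precursor after depolarization, but it would still have to match the size, and the second band would need explaining. That coincidence is far less likely than PINK1 behaving normally. Ordinary background bands would tend to appear in all three lanes.

The bands can reasonably be called full-length PINK1 at about 63 kDa and cleaved PINK1 at about 52 kDa. PINK1 siRNA or a knockout under both treatments would provide formal confirmation if a reviewer asks, but the interpretation need not wait for it. Because the untreated bands are close to background, the result is better reported as clear accumulation than as a precise fold change.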